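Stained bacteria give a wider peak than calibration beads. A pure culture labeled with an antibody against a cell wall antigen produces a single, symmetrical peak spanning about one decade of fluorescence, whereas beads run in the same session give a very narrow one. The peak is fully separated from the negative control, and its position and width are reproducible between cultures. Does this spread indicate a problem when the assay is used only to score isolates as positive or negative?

No. A single, symmetrical peak spanning about a decade is normal for antibody-stained bacteria, and complete, reproducible separation from the negative control is what a positive or negative assay needs.

Calibration beads are manufactured to be nearly identical, so their width mostly reflects the instrument's precision. Bacteria vary in size, stage of division and amount of accessible antigen, all of which broaden the peak. The narrow bead peak indicates that the cytometer is performing well.

Carry on with the current protocol, using consistent settings, known positive and negative strains in each run, and a predefined cutoff for median fluorescence.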